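A tumour cell in a patient's blood can wear CD45, the protein used to recognise white cells, probably after acquiring it from their vesicles. A sorter told to reject everything with CD45 then loses tumour cells, so other lineage markers must make the decision.

In flies, a genetic switch described as brain-specific can operate in the nerve cord as well. Sleep loss that probably originates there is then attributed to the brain. Each mistake comes from treating a label as the property of one population.

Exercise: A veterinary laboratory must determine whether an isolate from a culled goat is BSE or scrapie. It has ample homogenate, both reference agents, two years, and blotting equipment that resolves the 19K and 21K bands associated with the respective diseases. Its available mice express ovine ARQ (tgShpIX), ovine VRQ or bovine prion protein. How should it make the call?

Solution: The tempting shortcut is a single label, read in new hosts where it may belong to more than one type. As CD45 hides tumour cells among white cells, 21K could hide BSE among scrapie cases. Even reference goat BSE gives some 21K brains in tgShpIX, which its uniformity in another line of identical sequence would not predict.

Use all three lines, with references. For each, multiply the fraction positive by a score for the mean survival of positive mice: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundred-day intervals, and 0.17 from day 600. BSE is indicated when VRQ scores below both others, a rule that so far rests on limited material. Type every positive brain, and exclude BSE only when the blots and the profile both point to scrapie.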